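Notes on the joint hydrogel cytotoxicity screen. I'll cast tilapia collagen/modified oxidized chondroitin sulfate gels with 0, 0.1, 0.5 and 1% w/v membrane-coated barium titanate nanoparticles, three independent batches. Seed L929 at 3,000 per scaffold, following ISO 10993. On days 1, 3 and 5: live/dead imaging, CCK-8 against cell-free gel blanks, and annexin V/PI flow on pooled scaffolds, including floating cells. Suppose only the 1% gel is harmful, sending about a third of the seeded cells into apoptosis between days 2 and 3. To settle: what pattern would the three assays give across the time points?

Let's put growth beside death, using rough numbers. L929 cells double about daily after a lag, so our 3,000 become perhaps 4,000 on day 1, 8,000 on day 2, 16,000 on day 3 and up to 60,000 on day 5. If a third of the seeded lineages die between days 2 and 3, we have about 11,000 live cells and 3,000 to 4,000 dying ones on day 3. By day 5, those corpses are fragmenting among some 40,000 survivors. If we mean literally 1,000 cells dying, the pattern is similar, but the deficit is only around 10%.

Could we miss the event? Apoptotic cells progress to membrane leakage over hours to a day, so day 3 is well timed, and collecting floaters keeps them in the flow sample. Pooling around five to ten scaffolds should supply enough events. Could CCK-8 saturate? Tens of thousands of cells can approach its ceiling or reach confluence, which might narrow the day 5 gap, but day 3 should be in range. We might also wonder whether fibroblasts tolerate more than chondrocytes. That matters for later joint use, but here we have already stipulated that the L929 cells die.

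So we expect all gels to look alike on day 1. On day 3, only the 1% gel shows more rounded and dead-stained cells, a CCK-8 signal about two-thirds of the 0% gel, and roughly 20 to 30% annexin-positive cells, split between PI-negative and PI-positive. Imaging will show less death than flow because early apoptotic cells still stain live and detached cells wash away. By day 5, imaging looks mostly live and annexin positivity falls towards baseline, with the remainder mainly PI-positive. CCK-8 rises but still trails the other three gels, by up to a third.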